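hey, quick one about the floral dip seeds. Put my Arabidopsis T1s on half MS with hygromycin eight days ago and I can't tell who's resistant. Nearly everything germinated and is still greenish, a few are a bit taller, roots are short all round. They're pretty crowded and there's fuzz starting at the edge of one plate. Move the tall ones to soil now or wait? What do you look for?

I'd move the tall ones to fresh hygromycin plates today and hold off on soil for another five to seven days. They're your best candidates, but crowding also makes seedlings stretch, and sensitive ones often stay green on hygromycin for a couple of weeks, so colour tells you little.

Roots and true leaves are the best guide. Resistant seedlings push a root into the agar that keeps lengthening and branches, and they make proper green true leaves by about two weeks. Sensitive ones stall at the cotyledon stage with a stubby root. Space your candidates a centimetre apart on 15 to 25 µg/mL hygromycin, with a few short ones for comparison, mark the root tips and stand the plates upright. You should see a difference in three or four days. Around 1% transformants or fewer is normal, so a handful is about right.

Deal with the fuzzy plate today, opening it last and away from your clean ones. I'd put its candidates straight into damp soil under a dome, since the mould tends to follow them onto agar. The same works for all of them if you have no fresh plates, as long as you PCR a leaf later. Keep the clean original plates another week for latecomers, and pot up anything with a good root and two to four true leaves.

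If nothing pulls ahead, sow more seed thinly on sucrose-free half MS with 15 µg/mL hygromycin, which gives mould less to feed on. Stratify for two or three days, give six hours of light, wrap in foil for two days at 22°C, then return to the light for a day or two. Resistant seedlings stand out by their much longer hypocotyls. Include wild type and, if you can borrow one, a known resistant line, so you can tell poor selection from a failed dip.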